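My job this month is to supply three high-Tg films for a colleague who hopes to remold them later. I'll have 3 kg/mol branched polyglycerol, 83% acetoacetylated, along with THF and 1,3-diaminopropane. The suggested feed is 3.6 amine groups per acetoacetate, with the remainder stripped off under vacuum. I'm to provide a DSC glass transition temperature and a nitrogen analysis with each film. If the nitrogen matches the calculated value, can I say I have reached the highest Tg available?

A nitrogen value comes from counting retained atoms, whether or not they join two chains. Tg reflects how tightly those chains are tied together. With this polymer and diaminopropane, the two part company: at 2.4 or more amine groups per acetoacetate, the stripped film's Tg falls while nitrogen stays near one per acetoacetate. So a matching analysis at 3.6 would not mean I had reached the maximum. The diamine might be cyclizing instead of bridging, or cleaving esters, but my fix is the same either way.

A longer diamine would be my default, except that it sacrifices roughly 50 to 70 °C. I'll keep diaminopropane at 1.2, where it gives its highest Tg without the warning infrared bands at 1739 and 1238 cm⁻¹. I must tell my colleague that remolding at this feed is unproven.

For each film, I'll combine 83 mg of polymer in 9.6 mL of THF with 24 µL of diamine in 288 µL of THF. After overnight evaporation, I'll cure under vacuum for 1 hour at 85 °C, strip for 30 minutes at 150 °C, and report the second-heating Tg.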